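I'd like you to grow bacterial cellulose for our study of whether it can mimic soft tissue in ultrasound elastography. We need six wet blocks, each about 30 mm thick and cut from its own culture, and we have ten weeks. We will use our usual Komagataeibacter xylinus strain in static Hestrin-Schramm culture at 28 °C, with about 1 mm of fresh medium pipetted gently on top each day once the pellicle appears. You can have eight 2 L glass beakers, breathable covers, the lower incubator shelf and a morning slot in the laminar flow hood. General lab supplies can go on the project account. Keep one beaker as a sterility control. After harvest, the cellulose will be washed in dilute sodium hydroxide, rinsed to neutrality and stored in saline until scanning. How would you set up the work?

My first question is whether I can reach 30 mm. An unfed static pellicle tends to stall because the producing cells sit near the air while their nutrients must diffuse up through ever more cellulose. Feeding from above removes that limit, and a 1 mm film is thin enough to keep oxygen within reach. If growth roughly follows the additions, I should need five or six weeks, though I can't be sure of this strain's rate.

Height is useful only if it comes as one piece, so I also need to ask whether a floating mat stays at the surface as it gets heavier. Gentle feeding sounds sufficient, and it took experiments, so far only a few, to suggest that it often isn't. The mat tends to slip under the added medium while another forms above, leaving a loose stack. Those results also point to an anchor: steel mesh with roughly 1 mm openings, which cellulose grows into yet peels from cleanly.

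I'll order stainless mesh, suspend it rigidly from each rim and autoclave the assemblies. Seven inoculated beakers and the control will be filled exactly to mesh level. Once pellicles form within it, each gets its daily millimetre, about 13 mL in a 13 cm beaker. Liquid gaps during the first fortnight would warn me of poor attachment. I'll aim to harvest in week seven, wash for the remaining weeks, and choose six blocks whose cut layers don't slide apart.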